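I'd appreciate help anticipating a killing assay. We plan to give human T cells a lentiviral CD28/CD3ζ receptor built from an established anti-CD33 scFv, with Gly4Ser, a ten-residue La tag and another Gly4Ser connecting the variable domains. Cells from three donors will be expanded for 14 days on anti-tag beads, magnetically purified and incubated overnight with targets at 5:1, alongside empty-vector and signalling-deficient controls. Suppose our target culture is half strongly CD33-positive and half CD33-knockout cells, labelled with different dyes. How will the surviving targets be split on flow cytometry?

If this assay failed despite healthy-looking controls, I would first trace it back to the beads. They select for a displayed tag and working signalling domains, so cells could expand and purify well even if the tagged linker had spoiled CD33 binding. Neither control receptor condition would reveal that beforehand. However, five plus ten plus five residues gives a twenty-residue linker, a normal length for pairing the variable domains, with flexible ends and no change to the binding loops. Affinity would also have to fall greatly to prevent recognition of strongly positive cells, because many receptors engage at once. That is unlikely here.

A second route is that fourteen days of receptor stimulation leaves the cells tired, or that residual beads occupy their receptors. Either could slow killing, but CD28/CD3ζ cells normally remain cytotoxic after an expansion of this length, and five effectors per target overnight gives a generous margin. With beads removed as usual, I would expect this to affect the depth of depletion at most.

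Finally, activated cells might kill knockout neighbours through death ligands or cytokines, which inactive controls would not reproduce. Erasing the difference would require bystander killing to rival directed granule release. Some loss is plausible, but that much is not, and donor alloreactivity should affect both target populations about equally.

The survivors should therefore be strongly enriched for CD33-knockout cells. As a rough illustration, killing 80 to 95% of positive cells while sparing knockouts would leave about 83 to 95% knockout cells among live targets. Empty-vector and signalling-deficient cultures should stay near 50:50. Identify the populations by their dyes, since receptor engagement can mask or reduce surface CD33, and use absolute counts to see how fully the knockouts were spared.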